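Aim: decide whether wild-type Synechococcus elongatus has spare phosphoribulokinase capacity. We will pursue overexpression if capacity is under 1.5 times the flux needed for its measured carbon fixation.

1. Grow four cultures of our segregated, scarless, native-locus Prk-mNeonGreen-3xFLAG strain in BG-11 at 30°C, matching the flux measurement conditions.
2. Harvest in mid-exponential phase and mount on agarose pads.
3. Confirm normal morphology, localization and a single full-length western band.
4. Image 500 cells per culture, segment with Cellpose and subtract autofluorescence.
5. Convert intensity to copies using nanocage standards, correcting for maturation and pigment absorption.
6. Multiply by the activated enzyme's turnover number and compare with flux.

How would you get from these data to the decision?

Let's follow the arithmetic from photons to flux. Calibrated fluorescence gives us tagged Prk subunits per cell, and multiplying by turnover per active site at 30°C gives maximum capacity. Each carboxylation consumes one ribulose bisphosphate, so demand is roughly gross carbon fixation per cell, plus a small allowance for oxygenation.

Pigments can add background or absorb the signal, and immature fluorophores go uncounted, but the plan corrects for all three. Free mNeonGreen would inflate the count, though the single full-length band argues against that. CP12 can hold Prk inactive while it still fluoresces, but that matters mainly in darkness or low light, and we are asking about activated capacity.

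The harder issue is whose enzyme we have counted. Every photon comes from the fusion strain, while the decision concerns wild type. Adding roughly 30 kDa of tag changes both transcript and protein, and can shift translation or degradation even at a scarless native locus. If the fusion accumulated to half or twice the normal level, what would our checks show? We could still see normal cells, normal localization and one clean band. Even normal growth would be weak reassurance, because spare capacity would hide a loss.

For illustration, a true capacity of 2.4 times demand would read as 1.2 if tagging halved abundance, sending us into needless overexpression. So which way should we expect the error to run? General principles allow either, and the answer comes only from experiments that have measured these fusions. In S. elongatus, proteins carrying C-terminal mNeonGreen-3xFLAG tend to be scarcer than their untagged forms, by roughly half, and core metabolic enzymes are not spared. Only a few proteins have been checked, so the factor is provisional, but our count is probably low and biased toward a false shortage. An uncorrected capacity that barely matches demand could mean that wild type has enzyme to spare.

We should make one addition to fix the size of the correction. Compare shared native Prk peptides by mass spectrometry in whole-cell lysates from about four matched cultures of each strain, normalizing to the bulk proteome because binding partners can fall along with the fusion. We then multiply the imaging count by the wild-type-to-tagged ratio and pursue overexpression only if capacity is still under 1.5 times demand.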